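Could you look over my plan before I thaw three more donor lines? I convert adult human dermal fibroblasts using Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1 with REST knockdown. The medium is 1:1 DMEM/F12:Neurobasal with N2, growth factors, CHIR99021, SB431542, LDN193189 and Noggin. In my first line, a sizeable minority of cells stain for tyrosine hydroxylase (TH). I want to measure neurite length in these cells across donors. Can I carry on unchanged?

Partly TH-positive cultures arise because the transcription factors convert only some cells, and the share depends on how well the medium suits the starting cell. Your additives would be a concern in glial progenitors, where CHIR99021 lowers TH yield and B27/Neurobasal without the cocktail works well. You are starting from adult fibroblasts, however, which need the cocktail for good neuronal yield and benefit from CHIR99021. Your N2 base suits them too. Thaw the other lines, keep the same medium, and trace neurites in cells positive for both TH and TAU.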